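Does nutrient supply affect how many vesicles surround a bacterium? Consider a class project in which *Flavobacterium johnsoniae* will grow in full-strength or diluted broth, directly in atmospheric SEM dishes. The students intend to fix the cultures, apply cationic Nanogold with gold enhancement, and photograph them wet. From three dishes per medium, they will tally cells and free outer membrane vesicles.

An atmospheric SEM image forms when electrons pass through a thin window and scatter back from the wet specimen just beyond it. An object enters the tally only if it lies near that window and has enough contrast. With enhanced gold, the cells and filaments of this species stand out, yet free vesicles stay indistinct, however plentiful. The reason is unknown. An apparently empty background in either broth would thus say little about shedding.

Adding the modified NCMIR counterstain brings the vesicles into view. It occupies stages 3 to 6 below and should be used complete. Use a fume hood and room temperature except where noted, with double-distilled water rinses between labeling, enhancement and stains.

1. After overnight growth on the window, fix in place with 1% paraformaldehyde and 3.5% glutaraldehyde in 0.1 M phosphate (pH 7.4) for 30 minutes.
2. Give 20 minutes in 6 µM cationic 1.4 nm Nanogold and 10 minutes of gold enhancement.
3. Wash in 0.15 M cacodylate with 2 mM calcium chloride (pH 7.4). Stain for 20 minutes in the same buffer containing 2% osmium tetroxide and 1.5% potassium ferricyanide.
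4. Give 20 minutes in filtered 1% thiocarbohydrazide, then 30 minutes in 2% aqueous osmium tetroxide.
5. Hold overnight at 4 °C in 2% uranyl acetate.
6. Finish with 2 minutes in 0.4% lead citrate.
7. Photograph in glucose solution to scavenge radicals.

Wild-type cells show almost no vesicles even when counterstained, so a low tally can be real. To interpret one, prepare a heavily shedding strain both with and without counterstain, and stain uninoculated broth. Particles in the broth, or no vesicles in either control preparation, call for negative-stain TEM.

Express the results per cell and per area, without calling them total production. The class should schedule the extra night and compare the media using counterstained dishes.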